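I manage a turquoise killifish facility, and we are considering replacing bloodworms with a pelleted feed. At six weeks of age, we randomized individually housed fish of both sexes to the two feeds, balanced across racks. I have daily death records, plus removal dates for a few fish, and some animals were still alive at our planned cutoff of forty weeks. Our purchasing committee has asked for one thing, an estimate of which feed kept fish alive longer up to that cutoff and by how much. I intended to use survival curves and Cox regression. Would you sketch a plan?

Your intended analysis suits the job. Lifespan comparisons run into a particular difficulty when the benefit is divided into a lower starting hazard and a slower rise with age. Those two Gompertz parameters offset each other, and the division can differ sharply between cohorts, so a claim about aging rate needs independent repeats. Your committee wants only the overall survival difference, which does not depend on that division. You can proceed in the standard way.

1. Make one row per randomized fish, recording feed, sex, rack, weeks since randomization and whether it died. Censor survivors at the cutoff, which is week 34 on this clock.
2. Censor removals unrelated to health on their dates. Count fish euthanized at humane endpoints as deaths, using the same rule for both feeds.
3. Draw Kaplan–Meier curves with confidence bands and numbers at risk.
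4. With R's survival package, run `coxph(Surv(weeks, died) ~ feed + strata(sex, rack), data = fish)`. Set bloodworms as the reference, so that a hazard ratio below one favors pellets. Because feed was assigned to individually housed animals, each fish is an experimental unit.
5. Inspect the curves and use `cox.zph()` to check proportional hazards. If the ratio clearly varies over time, describe it as an average over follow-up.
6. Answer "by how much" with restricted mean survival, the area under each curve through week 34. Report the difference in weeks with its 95% interval. This remains meaningful even if the curves cross.

Give the committee the plot, the hazard ratio and the weeks gained or lost under your facility's conditions. If the interval includes both a worthwhile gain and an important loss, say that the comparison is inconclusive. Otherwise, they can weigh the estimate against price and labor and make their decision from the records you already have.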